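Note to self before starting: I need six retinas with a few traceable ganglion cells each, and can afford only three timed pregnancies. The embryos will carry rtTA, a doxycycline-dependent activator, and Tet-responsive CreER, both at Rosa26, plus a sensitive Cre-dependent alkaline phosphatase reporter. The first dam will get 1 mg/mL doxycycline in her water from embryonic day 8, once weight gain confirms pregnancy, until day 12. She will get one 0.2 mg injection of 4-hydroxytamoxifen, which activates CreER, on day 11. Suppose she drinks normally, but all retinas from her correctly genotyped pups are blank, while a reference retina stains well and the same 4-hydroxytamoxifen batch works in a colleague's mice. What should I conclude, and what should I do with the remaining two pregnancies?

My first instinct would be that I undershot the 4-hydroxytamoxifen and should give more. But a blank retina would look identical if there had been no CreER to activate, and then a higher dose would waste a litter.

The reference retina clears the stain, the colleague's mice clear the drug batch, and genotyping clears inheritance. Normal drinking makes a lack of doxycycline unlikely, and three days should be enough to induce a responsive promoter. Day 11 is early for ganglion cells, but their progenitors are present and would pass on a recombined reporter. A botched injection or low dose remains possible, though with a sensitive reporter and so many progenitors across a litter, I would have expected an occasional clone.

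What I have not tested is whether the promoter was still responsive on day 8. Rosa26 is broadly active, but that does not guarantee that a Tet promoter placed there stays open. I know, as background biology, that idle Tet promoters can be epigenetically silenced, and that much new DNA methylation is laid down around implantation. By waiting for weight gain, I leave this one idle through exactly that period. Activator bound from the beginning might keep it open, whereas late doxycycline might not reopen it. That is my leading suspicion, but this litter cannot establish it.

The two explanations suggest different changes. More 4-hydroxytamoxifen helps only if CreER is present, and it raises the risk of losing the pregnancy. Earlier doxycycline should help with either silencing or sluggish induction, and at worst I treat a female who proves not to be pregnant. It need not wreck sparseness, because recombination should still depend mainly on the small pulse.

So I would not conclude that the dose was too low. I will give the second dam 1 mg/mL doxycycline from the morning of the plug through day 12, keeping 0.2 mg on day 11. I will hold the third pregnancy until I have stained those retinas, then repeat the early schedule with the injection adjusted to the density I see.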